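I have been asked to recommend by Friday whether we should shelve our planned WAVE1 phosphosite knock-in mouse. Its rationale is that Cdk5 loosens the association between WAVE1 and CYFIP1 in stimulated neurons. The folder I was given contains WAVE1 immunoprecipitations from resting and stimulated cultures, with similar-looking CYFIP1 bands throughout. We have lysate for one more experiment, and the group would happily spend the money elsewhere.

Before I cancel anything, could these blots have looked different if our idea were right? They sample all the WAVE1. The expected drop is the fraction bound to Cdk5 times the proportion of those complexes losing CYFIP1. If I guess a hundredth and a half, I get one part in two hundred, which I could never see. The folder argues only against widespread or accumulating disassembly.

I should therefore spend the remaining lysate on a total-Cdk5 pulldown, using milligrams per condition, with IgG and input controls. I will blot for Cdk5, WAVE1 and CYFIP1, and base my advice on CYFIP1/WAVE1.

If stimulation lowers that ratio while WAVE1/Cdk5 stays level, the rationale survives. If both subunits fall in step, I have only reduced binding, and the case weakens. If WAVE1 never clears background, the contact may be too fleeting, and I must call the question open.

Even a clear drop would not justify the mouse alone. Cdk5 could favor already unpartnered WAVE1, and so small a pool might matter little downstream. I would request inhibitor and functional experiments before ordering.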